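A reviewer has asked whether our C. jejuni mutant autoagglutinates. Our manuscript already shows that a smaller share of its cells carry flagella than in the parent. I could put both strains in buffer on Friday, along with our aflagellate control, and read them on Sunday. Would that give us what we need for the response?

That quick experiment could have you reporting normal autoagglutination for a defective strain. With some flagella remaining, a mutant can be indistinguishable from its parent in PBS or plain broth, even while the aflagellate control behaves perfectly. Waiting two days can also erase a real difference.

Above all, change the medium to Mueller-Hinton broth supplemented with 0.002% Tween-20. For each strain, fill three glass tubes with 5 mL at OD600 1.0. Take the top 1 mL for a baseline and leave the rest unshaken, in air, at room temperature. Return on Saturday for the main reading from the top 1 mL at 24 hours. Report 100 × (baseline OD − later OD) / baseline OD. Sunday's reading is secondary, and a gap that has closed by then suggests slower agglutination.

These conditions rest on limited evidence, so check them against PBS and detergent-free broth in your first run. Settle on the conditions, repeat from fresh plates, and show the reviewer the outcome in every medium.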